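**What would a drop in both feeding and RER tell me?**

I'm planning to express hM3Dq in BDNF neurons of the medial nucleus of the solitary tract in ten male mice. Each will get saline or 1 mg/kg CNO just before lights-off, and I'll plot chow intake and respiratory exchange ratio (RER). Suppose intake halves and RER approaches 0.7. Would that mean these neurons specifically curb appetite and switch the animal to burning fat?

**Best answer**

Such curves can come from a generally suppressed mouse. Near 1 mg/kg, activating these neurons also lowers energy expenditure and body temperature, which may exaggerate both effects.

Compare saline with 0.03, 0.1, 0.3 and 1 mg/kg while recording expenditure and temperature, including receptor-negative littermates to reveal effects of CNO itself. In males at 22 °C, expect 0.03 mg/kg to lower intake and RER without detectable suppression. Even then, eating less could explain the RER fall. Rest your interpretation on an effective dose that leaves expenditure and temperature normal.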